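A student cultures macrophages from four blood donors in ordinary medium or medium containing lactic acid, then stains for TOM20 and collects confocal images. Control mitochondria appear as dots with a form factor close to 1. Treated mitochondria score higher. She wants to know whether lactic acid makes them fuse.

**Does the increase demonstrate fusion?**

No. Form factor, perimeter²/(4π × area), is lowest for circles, so dots that bud during fission can also score higher.

**What should she measure next?**

She needs size, measured independently. Using electron microscopy at the same time point, she should record the greatest width across each of about 100–150 profiles per condition, comparing distributions and donor means.

**How does that decide the interpretation?**

Smaller profiles support fragmentation despite the higher score. Longer profiles with continuous tubules support elongation. Until then, she can report only reduced circularity.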